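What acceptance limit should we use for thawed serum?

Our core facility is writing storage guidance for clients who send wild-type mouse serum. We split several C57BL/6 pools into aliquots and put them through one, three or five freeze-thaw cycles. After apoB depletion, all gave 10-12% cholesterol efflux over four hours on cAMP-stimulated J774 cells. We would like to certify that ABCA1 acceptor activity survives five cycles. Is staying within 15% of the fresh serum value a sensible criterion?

A sample could lose all its ABCA1 acceptor activity and still pass. Your tolerance amounts to about 1.6 percentage points, whereas the ABCA1 component with mouse serum is likely to be about 1 point, in a range of 0-2. Most of your signal comes from other routes to mature HDL. Treating the total as an ABCA1 readout is a habit from human samples, where the share can be several times larger. Mice may have less pre-beta HDL, although that explanation is untested.

Base the validation on the cAMP-dependent increment instead.

1. Deplete fresh and cycled aliquots with 0.4 volumes of 20% PEG 8000, and dilute the supernatants to 2.8% in medium.
2. Expose half your labelled wells to 0.3 mM cpt-cAMP for 16-18 hours, and give the rest vehicle.
3. Incubate every aliquot on both halves for four hours, using three or more wells each. Add serum-free blanks and lipid-free apoA-I to both. If apoA-I efflux climbs severalfold, induction worked, however little the sera respond.
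4. Convert counts using 100 × medium / (medium + cells), and take off the corresponding blank.
5. Subtract the vehicle mean from the cAMP mean. Record both totals and the increment, even when it falls below zero.
6. Attach a standard error of sqrt(s1²/n1 + s2²/n2), where s is each condition's standard deviation and n its well count. With triplicates and standard deviations of 0.5, this is about 0.4 points, approaching half your likely signal.
7. Use that first run to set the numbers of wells and independent pools, then compare cycled with fresh increments within each pool.

The 0-2 range comes from limited experience, so trust your own fresh serum increments over it, and check separately for lines such as human apoA-I transgenics. If the increment is too small to track precisely, certify the stability of total efflux only.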